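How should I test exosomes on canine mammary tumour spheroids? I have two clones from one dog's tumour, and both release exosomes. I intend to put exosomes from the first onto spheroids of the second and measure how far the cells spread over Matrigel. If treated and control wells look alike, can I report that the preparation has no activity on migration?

That comparison alone would not justify it. In cultured diffuse midline glioma, exosomes from a sibling clone have no detectable effect on untreated migration, yet partly restore it once the exosome-release inhibitor GW4869 has slowed the cells. This isn't established for canine mammary tumours, but your recipients make their own exosomes, so check before dismissing the preparation.

Find a GW4869 dose that lowers vesicle release while keeping your cells viable. Then run DMSO and GW4869 side by side, each with and without donor exosomes. A mock isolate from medium that has never met cells is a sensible no-exosome control. The glioma conditions are 10 µM drug and 10 µg of exosome protein per mL, added again every one to two days. Keep the drug present, image daily and normalise migrated area to starting area.

Work out the gain from exosomes separately in DMSO and in GW4869. A clear response without the drug is enough to show activity. If the gain is clearly larger with the drug, report that the preparation supports migration in inhibited cells.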